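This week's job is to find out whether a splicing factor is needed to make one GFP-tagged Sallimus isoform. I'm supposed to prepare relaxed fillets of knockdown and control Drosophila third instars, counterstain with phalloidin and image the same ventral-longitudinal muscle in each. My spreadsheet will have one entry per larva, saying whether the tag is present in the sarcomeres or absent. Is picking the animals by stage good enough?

I'd hesitate if I were comparing sarcomere lengths, which correlate with larval size, very likely even at this one stage. With results varying among labs, I would then check the trend in my controls and allow for fibre length if it mattered.

But I'm only recording whether the tag is there, and slightly wider or narrower spacing can't make a fluorescent band appear or vanish. Fibre measurements would add nothing. I'll pick by stage, image both groups with identical settings and score them blind.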